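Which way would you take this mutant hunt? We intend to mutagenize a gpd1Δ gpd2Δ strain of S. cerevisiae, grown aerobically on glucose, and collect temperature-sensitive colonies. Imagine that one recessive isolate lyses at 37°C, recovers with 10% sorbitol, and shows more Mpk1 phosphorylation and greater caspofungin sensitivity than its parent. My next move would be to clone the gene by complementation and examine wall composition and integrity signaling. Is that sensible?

Yes, it is. The time to hesitate over these phenotypes is when a strain can make glycerol and may be unable to release it. That happens in diploid S288c lacking RGC1 and RGC2, where retained glycerol produces heat-induced lysis, caspofungin sensitivity and Mpk1 activation. Ordinarily you would measure glycerol before committing to the wall.

Your parent, however, already lacks both GPD1 and GPD2. That blocks glycerol synthesis, and you are feeding it glucose. These are the very deletions that relieve the rgc phenotypes, so a mutant that lyses in this background is not suffering from a glycerol backlog. A glycerol assay would not change your next step.

Backcross within the same background to confirm that the phenotypes segregate together. Transform with a genomic library, select for growth at 37°C without sorbitol, and verify the complementing gene by sequencing the mutant allele. Use the gpd1Δ gpd2Δ parent as the reference in every comparison. Then go ahead with the glucan, chitin and signaling analyses.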